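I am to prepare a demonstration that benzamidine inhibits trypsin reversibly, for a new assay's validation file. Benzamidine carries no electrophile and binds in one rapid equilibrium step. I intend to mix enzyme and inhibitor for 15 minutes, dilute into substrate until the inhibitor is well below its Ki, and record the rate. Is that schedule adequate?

Most people would incubate briefly, dilute and look for returning activity, and here that is right. I would hesitate with a mild electrophile, since some unsaturated esters release their hold on cathepsin L after an hour's contact but scarcely do so after twelve. Those call for comparing both times.

Benzamidine, however, has no reactive group and only one fast binding step, so the complex at 15 minutes is already the final one. I'll keep my schedule and report the steady rate after dilution as a fraction of an identically handled vehicle control.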